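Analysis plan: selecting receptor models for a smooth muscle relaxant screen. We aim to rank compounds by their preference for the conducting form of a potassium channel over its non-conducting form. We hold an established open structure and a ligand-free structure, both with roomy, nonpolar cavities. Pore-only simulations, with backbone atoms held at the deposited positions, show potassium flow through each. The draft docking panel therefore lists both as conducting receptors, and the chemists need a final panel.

Reassign both receptors from unrestrained simulations before docking anything. A held backbone can prevent the slight inward helix movement that dries a hydrophobic cavity. Our ligand-free model could therefore be in the wrong group, and the screen would reward compounds that favour a non-conducting state.

Each pore will receive 50 ns of restrained equilibration, followed by at least 200 ns with no protein position restraints or voltage. We will extend this until cavity water, cross-pore Cα distances, side-chain orientations and hinge hydrogen bonds are steady. Five unrestrained 1 µs replicas at 300 mV in 1 M KCl will then give currents, calculated as net charge transferred divided by time.

The ligand-free model will be classed as non-conducting only if water content and current both lie well below the open reference. Any narrowing must be small, repeatable and absent from that reference, with the tetramer intact and no invading lipids.

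Docking will use relaxed snapshots, with deposited coordinates reported separately. Because relaxation does not establish the physiological closed state, predicted preferences will need electrophysiological testing.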